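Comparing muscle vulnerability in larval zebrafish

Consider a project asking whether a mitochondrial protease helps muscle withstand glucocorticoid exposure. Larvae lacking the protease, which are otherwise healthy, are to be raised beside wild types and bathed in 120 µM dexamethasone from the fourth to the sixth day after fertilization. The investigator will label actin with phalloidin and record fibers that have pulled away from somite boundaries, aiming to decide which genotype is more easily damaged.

Fixation alone may yield no lesions, because fibers at this stage appear intact even though atrophy genes are active. A practical remedy is to keep larvae awake at 39 °C for the last hour, then fix at once and score coded samples. This produces slight detachment in treated wild types and more in certain sensitized backgrounds, such as ubl5 morphants. Heat might act by provoking swimming or by injuring muscle directly. Give each genotype vehicle controls at both temperatures and a drug-treated control at 28.5 °C, and describe any difference as susceptibility under heat challenge.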